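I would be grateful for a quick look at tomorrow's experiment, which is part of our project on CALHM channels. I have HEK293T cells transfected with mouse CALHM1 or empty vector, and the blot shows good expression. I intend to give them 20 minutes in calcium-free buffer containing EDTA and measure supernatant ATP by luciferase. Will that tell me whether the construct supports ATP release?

Yes, go ahead. Brief calcium removal misleads when the channel is CALHM6, which probably stays intracellular until recruited and calls for hours of collection from stimulated macrophages. Your construct is CALHM1, which reaches the surface and opens when external calcium falls.

Run both transfections with and without calcium for your 20 minutes, and read them against ATP standards in the corresponding buffers, making sure that EDTA does not deprive the luciferase of magnesium. Subtract the empty-vector increase from the CALHM1 increase, and check LDH to exclude lysis.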